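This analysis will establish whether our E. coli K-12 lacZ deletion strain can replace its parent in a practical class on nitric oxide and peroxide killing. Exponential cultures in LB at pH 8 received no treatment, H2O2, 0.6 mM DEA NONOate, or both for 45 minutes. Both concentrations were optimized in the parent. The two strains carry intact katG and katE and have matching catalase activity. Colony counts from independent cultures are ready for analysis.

The usual approach compares strains at the parent's best donor dose, and it can mislead when the mutant lacks catalase. High NO doses earn their advantage by inhibiting that enzyme. Without it, their protective effect can offset the sensitization that comes from blocking respiration, and the donor must be retested down to about 0.06 mM. Here both strains have the same catalase activity, so the reason for choosing 0.6 mM still holds. We will analyze the existing counts without further titration.

For each culture, we will divide the final viable count by the starting count to obtain survival, S. We will then compute I = log10[S(both) / (S(donor) × S(H2O2))], where a negative value indicates more killing than the separate treatments predict. We will report mean I for each strain and the difference between strains, with confidence intervals based on independent cultures.

The lacZ strain will be adopted if its interval lies below zero and the extra killing is large enough for students to see on their dilution plates.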